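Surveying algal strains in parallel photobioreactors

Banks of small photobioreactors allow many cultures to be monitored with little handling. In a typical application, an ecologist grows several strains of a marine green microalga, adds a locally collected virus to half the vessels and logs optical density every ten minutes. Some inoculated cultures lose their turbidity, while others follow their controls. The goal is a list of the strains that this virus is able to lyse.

However often it is measured, a reactor reveals only what happens in suspension. A strain that grows normally there may be cleared in soft agarose, and the opposite occasionally happens. Pair every reactor test with a lawn in 0.15% agarose, matching starter, lysate, illumination and temperature. Apply two 3 µl drops, inspect after seven days, and recheck conflicts by serial dilution. Publish the outcomes by format, describing persistent differences as assay-dependent. Evidence for this effect comes from *Ostreococcus*, so its size in another alga must be established by running both assays.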